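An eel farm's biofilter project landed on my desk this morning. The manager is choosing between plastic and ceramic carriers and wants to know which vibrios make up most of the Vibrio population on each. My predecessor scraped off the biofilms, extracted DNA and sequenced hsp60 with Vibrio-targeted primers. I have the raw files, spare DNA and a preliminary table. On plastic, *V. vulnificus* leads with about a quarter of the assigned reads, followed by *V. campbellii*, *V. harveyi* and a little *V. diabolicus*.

I can't pass that ranking on yet. *V. vulnificus* tends to be inflated in these libraries, as does *V. cholerae*, so a quarter of the reads could mean only a tenth or an eighth of the cells. Meanwhile, *V. diabolicus* may be undercounted severalfold. The leader could change.

Both inflated species have hsp60 on each chromosome, which tempts me to divide by two. But primer affinity may matter as well, and halving would leave the differences among the other species untouched. Inflation also shrinks where efficient amplifiers dominate, so it need not match between carriers. I need measured efficiencies.

I'll start by building a reference from genome-derived hsp60 sequences, trimmed to our amplicon, with both copies labeled. Next I'll remove off-target reads, which could be most of the data. I'll begin at 90% identity to a Vibrio reference, since looser cutoffs can let *Photobacterium* through. Then I'll classify what remains and add the two copies together within each species.

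The essential bench job is to obtain even and uneven mixtures of counted cells of our main species and put them through the entire procedure. Mixing purified DNA would miss any extraction differences.

The even mixture gives me e = read share / cell share for each species. I'll convert biofilm read shares with p_i = (r_i/e_i) / Σ(r_j/e_j). For anything missing from the mixtures, I'll vary e and report the resulting interval.

Then I'll see whether the formula recovers the uneven mixtures, using the leftover error as my guide to uncertainty. Deeper sequencing would only repeat the bias. The spare DNA can go to total Vibrio qPCR, since sparsely colonized carriers will give few usable reads.

My expectations rest on narrow evidence that hasn't been verified in field samples, and our primers or strains could even reverse the pattern. For now, I'll tell the manager that the *V. vulnificus* share is probably too high and the ranking is provisional.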